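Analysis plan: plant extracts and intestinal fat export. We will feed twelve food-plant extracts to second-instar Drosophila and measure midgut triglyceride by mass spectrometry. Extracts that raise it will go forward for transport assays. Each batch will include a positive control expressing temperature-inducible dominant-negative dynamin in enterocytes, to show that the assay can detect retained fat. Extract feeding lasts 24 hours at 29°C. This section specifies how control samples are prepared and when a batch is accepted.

**Control timing.** The positive control will receive only the final 6 hours of warming. Dynamin inhibition loads the gut with droplets within 3–6 hours, but they are strongly reduced by 24, possibly because uptake also declines. Matching the extract schedule could give a flat or negative control response and make us reject a sound batch.

**Calibration.** This window is known only from qualitative imaging and may move with diet. We will stain larvae on vehicle food with Nile red after 0, 3, 6, 9, 12 and 24 hours. The earliest loading comparable to lipophorin knockdown will fix the final interval.

**Calculation.** The control response is triglyceride per polar lipid in dynamin guts, divided by that in driver-only guts warmed for the same interval. Transfers from 18°C onto prewarmed food will be staggered to equalise induction. Internal standard amounts will be based on assays of spare guts.

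**Acceptance.** We require a ratio above one and droplet loading in stained siblings. No fold change is assumed. Weak staining will prompt examination of earlier times.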